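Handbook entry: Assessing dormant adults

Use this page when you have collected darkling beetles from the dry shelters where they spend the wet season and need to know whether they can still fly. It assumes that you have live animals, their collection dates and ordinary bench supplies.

1. Half submerge an earthen tile in a tray of water, clear of the walls, to block escape on foot.
2. Put about 20 beetles on its wet surface. Dormant beetles may ignore tossing and so seem flightless, yet still fly to escape wetness.
3. Report takeoffs out of the number tested within a fixed time, listing water entries separately. Staying put does not prove inability.
4. Pilot this on your own dormant beetles before routine use, because the evidence covers only one species and no waiting time is established.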